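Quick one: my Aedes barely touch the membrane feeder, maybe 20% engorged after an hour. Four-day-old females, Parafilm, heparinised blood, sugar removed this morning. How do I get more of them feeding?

My best bet is that they aren't hungry enough. Remove sugar 18 to 24 hours ahead, leaving water until a few hours before feeding, and use females five to seven days old.

Next, check that the membrane surface is actually 37 °C, since it often runs cooler than the bath. Stretch the Parafilm both ways until nearly transparent, rub it on your forearm before filling, and breathe gently into the cage. If they probe but don't fill, use fresh blood with 1 mM ATP added just beforehand.

To tell these apart, hold your hand near the mesh, out of reach. Little interest points to hunger or age, while eager females implicate the feeder. Feed undisturbed for 30 minutes at about 27 °C, and if uptake stays poor, try collagen membrane or sausage casing.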